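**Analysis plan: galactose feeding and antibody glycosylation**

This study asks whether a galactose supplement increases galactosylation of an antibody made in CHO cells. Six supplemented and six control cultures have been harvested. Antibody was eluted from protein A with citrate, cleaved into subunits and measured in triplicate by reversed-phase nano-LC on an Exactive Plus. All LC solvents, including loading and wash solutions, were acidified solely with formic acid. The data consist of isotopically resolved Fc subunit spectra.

**Data suitability.** Trifluoroacetic acid, when present, can create satellites at multiples of 113.993 Da that resemble extra glycoforms and resist in-source dissociation. That would justify reacquisition with low-energy All Ion Fragmentation. Neither the preparation nor the chromatography here uses that acid, so the existing spectra will be analyzed as acquired.

**Assignment.** One set of deconvolution parameters will be applied to every file. G0F, G1F and G2F will be identified by calculated mass and their 162.053 Da spacing. Isotope patterns will be inspected for overlap, and the intensity threshold will be fixed before group labels are revealed. The labels denote compositions inferred from mass.

**Outcome.** For each injection, galactosylation will be calculated from intensities as (G1F + 2 × G2F) / [2 × (G0F + G1F + G2F)]. The three injections will be averaged to give one value per culture.

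**Comparison.** Supplemented and control cultures will be compared by Welch's t-test, with the culture as the experimental unit. We will report the mean difference and its 95% confidence interval, with injection repeatability shown separately.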